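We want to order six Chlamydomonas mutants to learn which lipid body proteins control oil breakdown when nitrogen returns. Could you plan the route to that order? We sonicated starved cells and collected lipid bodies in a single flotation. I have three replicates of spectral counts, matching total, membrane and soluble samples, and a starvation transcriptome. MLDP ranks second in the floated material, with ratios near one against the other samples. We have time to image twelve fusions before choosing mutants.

In a crude lipid body fraction, an authentic coat protein can be plentiful yet no more concentrated than in any control. Ratios compare shares of samples. Contaminants may shrink the protein's share of the floated material, and leftover droplets may swell its share elsewhere, although these explanations are untested. Demanding enrichment could therefore cost you your best mutant targets. MLDP's flat ratios justify neither a threshold nor a new isolation.

1. Confirm by staining that the fraction contained intact droplets. MLDP's high rank supplies the other quality check.
2. Retain identifications supported by at least two peptides and present in each lipid body replicate.
3. Within each sample, compute abundance as (count/length) divided by the sum of (count/length) over all proteins. Take the replicate mean.
4. Form separate ratios to the total, membrane and soluble samples, marking cases where the control has no counts.
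5. Accept everything in the top 10% by abundance. Also accept anything enriched more than tenfold over any control, found only in lipid bodies, induced more than fivefold, or homologous to a lipid-related protein.
6. Put aside evident contaminants, such as photosystem subunits, and order the remainder by abundance. This ordering matters most, so take most of your twelve from its head.
7. Settle close calls in favor of enrichment over all three controls, while including a few abundant proteins with flat ratios, particularly any resembling coat proteins. Induction alone earns a scarce protein no promotion. Hydrophobic anchors are optional, because real residents can lack them.
8. Image the fusions with a neutral lipid dye, and order mutants first for those that colocalize.

You may well confirm fewer than six, so hold back part of the budget. The ranking has only narrow, retrospective support, and its thresholds are provisional. See whether your own successes cluster near the top before cloning further down.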